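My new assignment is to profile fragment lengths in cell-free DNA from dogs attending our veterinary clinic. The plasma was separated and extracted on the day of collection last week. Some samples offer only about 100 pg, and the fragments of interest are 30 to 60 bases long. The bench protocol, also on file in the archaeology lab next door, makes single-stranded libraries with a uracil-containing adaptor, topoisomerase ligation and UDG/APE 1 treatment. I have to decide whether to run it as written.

With inserts this short, I can't remove adaptor dimers by size, and with so little input they could take over the PCR. The digestion is there for a good reason. What I need to ask is whether it would also destroy something I want.

It can when the sample itself contains uracil. In ancient DNA, UDG attacks deaminated cytosines, and this kind of preparation can lose its 3′ C-to-T signal even though the strand has already been copied. Yield, mapping rate and 5′ damage give no warning. For that material I would replace the adaptor's uracil with a dSpacer and leave out the enzymes.

But mine is DNA from fresh plasma, with negligible uracil, so that problem doesn't arise. Switching would only give me weaker dimer suppression in my scarcest samples. I'll run the protocol as written.

1. I'll use the short, HPLC-purified, 5′-phosphorylated first adaptor with its uracil, and set up a water blank beside the samples.
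2. I'll denature the DNA and ligate that adaptor to the single strands.
3. I'll copy the strands with Taq, attach the second adaptor with topoisomerase and purify.
4. I'll add 1 µL of UDG and 1 µL of APE 1 to each 50 µL PCR mix and incubate at 37°C for 15 minutes.
5. I'll hold the mix at 72°C for five minutes to fill the nick before any denaturation, then amplify.
6. I'll inspect the library traces and the blank for dimers, and use a dilution series of one plentiful extract to confirm that the preparation stays clean at my lowest input.
7. I'll sequence, trim adaptors, map to the dog reference, remove duplicates and plot the insert lengths.

I expect little or no terminal C-to-T at either end. That is normal for fresh DNA and would be no reason to remake the libraries.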